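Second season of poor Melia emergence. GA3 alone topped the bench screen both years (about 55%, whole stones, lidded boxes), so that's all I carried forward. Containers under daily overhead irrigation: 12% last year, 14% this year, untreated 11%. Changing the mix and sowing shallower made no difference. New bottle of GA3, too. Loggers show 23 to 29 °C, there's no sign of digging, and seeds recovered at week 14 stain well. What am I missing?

Most likely, irrigation is washing the GA3 off before it gets through the stone. Lidded boxes keep it there for weeks, so your screen probably favoured a treatment that fails in draining containers.

Crack the stones or extract the seeds, then soak for 24 hours at your usual rate. Try this on your recovered stones too.

To check, compare whole and cracked stones, with and without GA3, under both overhead and sparing bottom watering. If GA3 helps whole stones only with bottom watering, that points to washout. If untreated stones improve equally, suspect waterlogging or drying, and adjust the irrigation.

Also test scarification followed by GA3 in containers, plus any combinations you dropped, since steps that look useless or harmful in boxes can help under irrigation. Choose on emergence there, counting for at least two months. Failing that, germinate in boxes and pot on as roots appear.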